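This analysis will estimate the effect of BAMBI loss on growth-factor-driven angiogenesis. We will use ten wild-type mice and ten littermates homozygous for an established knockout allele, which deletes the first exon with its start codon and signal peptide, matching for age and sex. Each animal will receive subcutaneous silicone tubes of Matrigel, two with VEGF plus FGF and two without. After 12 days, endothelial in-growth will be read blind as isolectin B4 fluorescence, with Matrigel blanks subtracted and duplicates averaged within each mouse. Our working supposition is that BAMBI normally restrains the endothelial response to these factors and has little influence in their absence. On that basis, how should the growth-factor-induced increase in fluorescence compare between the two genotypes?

The comparison you need is the fluorescence with VEGF plus FGF minus the fluorescence without them, calculated within each mouse. If BAMBI restrains the stimulated response and does little at baseline, losing it should raise the first term and leave the second about the same.

I did consider whether a downstream start site could leave the knockouts with some BAMBI transcript. To erase the difference, that transcript would have to yield a substantial amount of functional protein at the cell surface. Your allele removes both the start codon and the signal peptide, so any shortened product would be unlikely to reach the membrane correctly and act as a pseudoreceptor. Residual RNA from later exons would therefore say little about function, and there is no good reason to treat this established allele as anything other than a null.

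The other question is whether isolectin B4 fairly reflects endothelium, since it also binds some macrophages and your deletion affects every cell type. Recruitment caused by the implant itself is largely removed by subtracting the tubes without growth factors. To mislead you, there would have to be a large macrophage difference that depended on both genotype and growth factors. Nothing here suggests that, and endothelial in-growth should dominate the induced signal at 12 days.

You should expect a larger growth-factor-induced increase in the knockouts than in their wild-type littermates. Unsupplemented tubes should read low and similar in both genotypes, while supplemented tubes should rise in both and reach higher values in the knockouts. Comparing the ten within-mouse differences per genotype tests that interaction directly. Your supposition gives the direction but not the size, and the result will describe whole-animal BAMBI loss.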